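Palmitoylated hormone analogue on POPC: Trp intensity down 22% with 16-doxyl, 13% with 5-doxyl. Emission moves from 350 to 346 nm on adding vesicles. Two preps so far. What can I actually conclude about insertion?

You can conclude that the analogue associates with POPC and that at least some of its Trp contacts the bilayer, but you can't assign a depth yet. Emission at 346 nm is still largely water-exposed, which fits either a shallow Trp or a small buried population among mostly free peptide.

The stronger 16-doxyl quenching need not mean penetration: nine percentage points from two preps could reflect unequal probe loading, and that label also visits the interface, where it may quench a surface Trp. Neither measurement directly reports where the palmitoyl chain sits.

Next, I'd titrate 1 to 2 µM peptide with POPC up to about 1 mM, subtracting matched vesicle blanks. A plateau near 346 nm supports a shallow, hydrated Trp, while a continuing blue shift means binding was incomplete. Repeat the quenching at saturating lipid with three independent preps, ideally using 5-, 10- and 16-doxyl PCs. Before calculating a depth, compare acrylamide quenching with and without vesicles, since a buried Trp should be strongly protected.

For now, you could write: "A small blue shift and quenching by both probes indicate membrane association, but do not establish insertion depth."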